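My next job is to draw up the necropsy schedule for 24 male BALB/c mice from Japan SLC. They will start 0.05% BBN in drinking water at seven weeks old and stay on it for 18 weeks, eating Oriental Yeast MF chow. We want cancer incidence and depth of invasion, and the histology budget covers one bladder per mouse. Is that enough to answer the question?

BALB/c and BBN together make me check the sex. Females from this supplier, on this chow and dose, mostly develop invasive cancer in the renal pelvis or ureter, which is probably why they become so thin and die early. With them, bladder sections would miss most cancers, and I'd need both pelves and both complete ureters from every animal.

These mice are males, though. Over 18 weeks, the bladder is the right place to look in BALB/c males, so I have no reason to pay for serial ureter sections or run a pilot to locate the tumors. The ordinary schedule will do.

1. I'll record strain, sex, supplier, age and chow at entry, and keep the feed the same throughout.
2. I'll have the BBN made up at 0.05%, handled under our carcinogen procedures, and log consumption by cage at every bottle change. That gives me a record of exposure.
3. I'll weigh the mice weekly and arrange daily health checks. Any animal reaching an approved humane endpoint will be euthanized and necropsied at once.
4. At week 18, I'll do a routine gross necropsy, gently inflate each bladder with formalin, then fix, bisect and embed it for H&E. Normal-looking bladders go in too, since small lesions can escape the eye.
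5. I'll have coded slides scored for carcinoma and the deepest layer invaded. The sections must include the muscle wall for that score to mean anything.
6. I'll report mice with cancer divided by mice examined, list early deaths with their dates, and account for any bladder too decomposed to read by giving incidence with that mouse counted each way.

One bladder per mouse answers the question we're asking. I'll keep the budget as it stands and book histology for 24 bladders.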